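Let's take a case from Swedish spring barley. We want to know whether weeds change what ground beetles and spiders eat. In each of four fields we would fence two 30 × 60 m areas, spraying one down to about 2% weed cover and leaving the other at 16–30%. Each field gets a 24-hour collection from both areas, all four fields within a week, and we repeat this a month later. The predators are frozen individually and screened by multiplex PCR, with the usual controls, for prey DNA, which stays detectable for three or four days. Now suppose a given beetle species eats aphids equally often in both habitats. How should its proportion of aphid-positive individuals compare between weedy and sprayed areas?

The proportion testing positive depends on how often beetles eat aphids and how long each meal remains detectable. With feeding equal, a habitat difference requires unequal detection times or unequal sampling of fed beetles.

Temperature could alter detection time, because sprayed ground receives more sun and warmer beetles digest faster. However, both areas of a field are collected over the same 24 hours, so weather differences between dates affect each pair together. Both also carry a barley canopy, and beetles often shelter by day. The difference in their average temperature is probably around 1°C or less. If digestion doubles per 10°C, that shortens detection by roughly 7%, turning 50% positive into about 48%. A ten-point gap would require a sustained difference of roughly 4–5°C, which is implausible from this difference in weed cover.

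Weeds and temperature could also change movement, and therefore catch size. That biases the proportion only if fed and hungry beetles are caught in different ratios in the two habitats. Any such effect should be small, because a detection window of three or four days spans several bouts of hunger and feeding. Fencing also limits the transfer of meals between areas.

The aphid-positive proportion should therefore be about the same in weedy and sprayed areas, apart from sampling variation. It should be compared within species, field and collection round, since its overall level may change considerably as aphid numbers change over the month.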